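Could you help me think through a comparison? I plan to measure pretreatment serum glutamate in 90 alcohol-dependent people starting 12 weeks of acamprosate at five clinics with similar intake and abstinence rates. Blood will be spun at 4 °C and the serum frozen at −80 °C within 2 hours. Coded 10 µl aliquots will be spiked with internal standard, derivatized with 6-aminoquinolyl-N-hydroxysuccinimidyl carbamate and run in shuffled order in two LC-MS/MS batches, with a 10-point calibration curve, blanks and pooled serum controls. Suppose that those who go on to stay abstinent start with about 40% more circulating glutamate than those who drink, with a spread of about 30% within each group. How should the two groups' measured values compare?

Let's start with what the detector sees: derivatized glutamate at a particular retention time and mass transition, relative to the internal standard. Glutamine is more abundant and only one mass unit lighter, so its isotope peak could contribute, but these derivatives are routinely separated chromatographically, which we can confirm with standards. Glutamine breakdown and release from blood cells can also add real glutamate. With cold spinning and prompt freezing, we expect a modest addition in both groups. To halve a 40% difference, that background would have to equal the drinkers' entire true concentration, which is unlikely with this handling.

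Now suppose the groups were really identical. Could batch or clinic manufacture a gap? We would need both a measurement offset and an uneven distribution of outcomes. Shuffling spreads the groups across batches, pooled controls expose drift, and the clinics have similar abstinence rates. As a rough illustration, even a 20% offset combined with a 20 percentage point imbalance produces only about a 4% difference. We would see two nearly superimposed distributions, with nothing approaching a 40% shift.

So we should measure about 1.4 times as much baseline glutamate in those who stay abstinent. If the drinkers average 100 units, the abstainers should average about 140, a separation of a little over one within-group standard deviation. With a reasonably even split of 90 people, the 95% interval on that gap would be roughly 25 to 55 units. The means should differ clearly, although individual values will overlap considerably.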